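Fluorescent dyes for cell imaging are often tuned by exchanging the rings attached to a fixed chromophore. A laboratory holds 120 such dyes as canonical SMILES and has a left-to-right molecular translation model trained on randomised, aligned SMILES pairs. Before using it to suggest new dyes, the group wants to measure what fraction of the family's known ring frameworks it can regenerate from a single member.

Start from the making of a training example. One molecule is written in a random atom order, and its partner is written to match as closely as possible. The two strings consequently tend to agree at first and diverge later. A decoder fitted to them should favour copying early tokens.

A new framework counts towards this family only if the chromophore survives and its surroundings change. Hence the chromophore belongs at the beginning. Canonical ordering does not ensure this, and scattering starting atoms across the dye would often protect a peripheral ring.

To obtain that order, renumber the atoms randomly, write non-canonical SMILES, and inspect the output atom order. Retain one string per dye that starts in the chromophore and completes it earliest. Sample thousands of outputs at temperature 1.2, forcing the chromophore prefix where that leaves attachment sites free.

Excluding each input's own Bemis–Murcko scaffold, calculate recall as distinct known scaffolds recovered divided by scaffolds known, then average. This argument is an inference, unverified for dyes, so check that chromophore retention and recall both exceed those from canonical inputs.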